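Dark holes open in a glowing layer of bonds when an osmotic shock blisters two adhering membranes. I have been reading that the bonds are shoved aside unbroken, although a photobleaching test makes them look fixed. That test relies on thermal jostling, which is far gentler than a blister. My note is that a negative result only covers the forces that were applied.

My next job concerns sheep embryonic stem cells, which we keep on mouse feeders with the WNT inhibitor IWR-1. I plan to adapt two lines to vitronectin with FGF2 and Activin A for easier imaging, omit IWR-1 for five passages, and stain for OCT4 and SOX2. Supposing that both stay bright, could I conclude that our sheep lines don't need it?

I would have removed a possible source of pressure before asking whether the protection mattered. The vitronectin culture is my bleaching test, and WNT would be my blister, though only the logic carries over. I could end up stripping a necessary ingredient from the feeder stocks.

Bovine cells need IWR-1 on feeders, which probably supply WNT, yet can hold both markers without it on vitronectin until WNT is activated. Reports are mixed even for cattle, so for sheep this is just a suspicion to check.

I will cross withdrawal with the WNT activator CHIR99021, starting from the bovine doses of 2.5 µM IWR-1 and 3 µM activator, and also withdraw on feeders. If the activator erases the markers within five passages and IWR-1 prevents that, I will call the inhibitor dispensable only in unchallenged vitronectin culture over that period. Meanwhile, it stays in the feeder medium.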